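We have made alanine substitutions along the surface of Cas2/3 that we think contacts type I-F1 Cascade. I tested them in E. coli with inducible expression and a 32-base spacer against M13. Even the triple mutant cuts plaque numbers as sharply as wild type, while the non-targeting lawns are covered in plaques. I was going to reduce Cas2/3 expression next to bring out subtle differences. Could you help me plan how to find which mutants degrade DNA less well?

Hold off on changing expression. Type I-F1 Cascade can shut down M13 with no Cas2/3 present, so your triple mutant could be completely inactive. Supplying less of an unnecessary protein will reveal nothing, and your non-targeting lawns lack both binding and degradation.

1. Find out what protection depends on. Titre M13 on cells with the targeting crRNA only, with added Cas2/3, with added Cascade, and with everything. If Cascade suffices for full protection, the plaques cannot demonstrate even residual Cas2/3 activity. If protection vanishes without Cas2/3, they remain a valid test.

2. Measure plasmid interference. Clone the PAM and fully matched 32-base protospacer into a multicopy vector. Transform each strain with this and, separately, a non-target vector. Spread serial dilutions on plates containing inducer and antibiotics for all plasmids. Divide non-target colonies per microgram by target colonies per microgram, using at least three independent experiments.

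3. Judge each mutant against Cascade alone as well as wild type. Expect a marked partial effect from Cascade, and assign only the additional interference to Cas2/3. The interval between those controls must comfortably exceed replicate variation. A nuclease-dead variant is a helpful reference. So is a target mismatched at the last six PAM-distal positions, which can retain binding while losing cleavage and plasmid interference.

4. Look at degradation directly. Incubate 5 nM target plasmid with 30 nM purified Cascade and up to 1 µM Cas2/3 for one hour at 37 °C. Wild type should nick without ATP, degrade with 2 mM ATP and a regenerating system, and spare non-target DNA. Try cobalt, manganese and nickel, since magnesium may support only the ATPase.

This advice rests on a single type I-F1 system expressed in E. coli, and how binding stops M13 is unresolved. Redo the first step whenever you change the system, target or expression level.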